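Dear Student,

When you settle part of a model by decree, the unsettled parts pay for any mistake. Consider dividing a worm's track into roaming and dwelling. Declare that its speed scatters in a bell curve, and a single odd frame becomes overwhelming evidence of a new state. You end up reporting changes of behaviour that never occurred.

Or consider measuring brain blood flow by magnetically labelling water. Declare that none reaches the surrounding fluid, and the label that does get there is largely booked to grey matter, whose flow is then overstated. Neither program can tell you that its premise was wrong. Now to your proposal.

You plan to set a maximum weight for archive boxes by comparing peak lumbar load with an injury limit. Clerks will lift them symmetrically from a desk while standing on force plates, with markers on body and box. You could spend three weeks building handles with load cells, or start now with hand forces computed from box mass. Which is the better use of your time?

The second option decrees that the desk stops helping the moment the box stirs. In reality it gives up the weight gradually. Its neglected support corresponds to the neglected fluid, and the spine is where the surplus gets booked. You could therefore condemn a weight that actually meets the limit.

Build the handles. Forces modelled from mass are least dependable in the first and last quarters of handling, where spinal peaks tend to fall. Those peaks can be up to about 25% high, arriving early at pickup and late at placement. Don't just subtract that figure, because other groups get mixed results and you need to check your own task. Apply the measured loads without adding box mass, and examine the two peaks separately. Before comparing either with the limit, confirm that the vertical pelvis residual, the model's artificial balancing force, has a maximum below 5% of peak net external force, however good its average looks.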